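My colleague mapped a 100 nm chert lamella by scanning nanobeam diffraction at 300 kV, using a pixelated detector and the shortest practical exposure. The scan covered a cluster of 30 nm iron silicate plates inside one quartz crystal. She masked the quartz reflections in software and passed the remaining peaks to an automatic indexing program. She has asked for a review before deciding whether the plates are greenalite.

The scan should be repeated after amorphizing the host. Even a narrow probe crosses quartz above or below each plate, and electrons diffracted by both crystals can land outside her masks.

Quartz usually succumbs to the beam before greenalite, although she should verify this on an unimportant plate. She should spread the beam over the cluster, check patterns periodically, and stop once quartz gives only a halo near 4 Å. On rescanning at unchanged tilt, genuine peaks will stay put while those involving quartz disappear. Edge-on plates qualify as greenalite when they show the roughly 23 Å superlattice alongside 7.2 Å basal reflections.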